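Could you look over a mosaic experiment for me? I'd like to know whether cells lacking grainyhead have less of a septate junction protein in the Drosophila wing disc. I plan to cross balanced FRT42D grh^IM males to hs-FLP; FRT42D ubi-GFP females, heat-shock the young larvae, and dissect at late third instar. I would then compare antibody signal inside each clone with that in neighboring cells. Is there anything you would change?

Your scheme will do the job. The known obstacle with grh arises in germline work, where the common 2R FRT ovoD chromosome is lethal over grh alleles and forces people to sort embryos by GFP. Your clones are somatic, and neither parent carries ovoD, so that lethality cannot arise, whatever its cause.

1. Set up the cross, using a balancer with a larval marker, and collect eggs in daily batches.
2. About two days after laying, heat-shock at 37 °C for 30 to 60 minutes.
3. Dissect wandering larvae that lack the balancer, then fix and stain the discs, including a nuclear dye.
4. Identify mutant clones by their lack of GFP. Their wild-type twin spots will be brighter than the surrounding heterozygous tissue.
5. Measure junctional signal inside and outside clones at the same apical-basal level, treating each disc as a replicate.
6. Process clones of a wild-type FRT42D chromosome in the same way as a control.

Go ahead with the standard FLP/FRT cross you describe.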